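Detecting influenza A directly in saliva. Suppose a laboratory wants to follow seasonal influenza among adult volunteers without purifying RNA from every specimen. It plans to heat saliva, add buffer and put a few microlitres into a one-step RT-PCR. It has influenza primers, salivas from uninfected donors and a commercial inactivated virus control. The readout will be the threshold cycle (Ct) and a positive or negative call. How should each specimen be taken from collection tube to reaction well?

The customary approach is to vortex a specimen and pipette at once, so that the aliquot represents the whole. Its flaw is that the aliquot then includes sediment. In heated, buffered saliva spiked with inactivated SARS-CoV-2 and tested by SYBR Green for the N1 region, this delays Ct values and makes some positives read negative. Inhibitory particles are the likely cause.

Arrange the work so that sediment stays out of the tip. The following conditions work for SARS-CoV-2 and provide a starting point.

1. Heat 20–50 µL of saliva at 95 °C for 30 minutes.
2. Add an equal volume of 2× TBE-Tween (Tris-borate-EDTA with detergent), and complete all mixing now.
3. Stand the tube at room temperature for at least five minutes.
4. Move 5 µL of the upper liquid into 15 µL of master mix. This is the critical step, so if the sediment stirs, wait for it to settle again.

Laboratories differ in what they find, which makes a local check necessary. Spike a range of individual negative salivas with the inactivated control. The level used for a SARS-CoV-2 check is about a million genome copies per mL. Heat and buffer each saliva, divide it, and run freshly mixed and settled portions in replicate on one plate. Repeatably later or missing Ct values after mixing show that the assay is affected, even if only some salivas respond.

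Is settling sure to work? It markedly improves detection in the spiked SARS-CoV-2 system, although some misses remain even there. A benefit for influenza is not established, and your comparison will show whether you gain one. For a suspected infection that tests negative, RNA extraction is only worth a try, and testing a swab is the other option.

Adopt supernatant transfer as the starting procedure, and follow up suspicious negatives instead of clearing them.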